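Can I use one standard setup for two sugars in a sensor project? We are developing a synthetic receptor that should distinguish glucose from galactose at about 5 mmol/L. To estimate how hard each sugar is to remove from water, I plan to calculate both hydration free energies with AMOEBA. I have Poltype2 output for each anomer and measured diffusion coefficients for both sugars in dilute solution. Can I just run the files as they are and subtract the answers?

Inspect the hydroxyl oxygen quadrupoles first. They are commonly reduced to 0.6–0.7 of their gas-phase values, a convention borrowed from small alcohols. This weakens hydrogen bonds and makes glucose about 4–6 kcal/mol easier to remove from water than the usual, admittedly uncertain, experimental figure implies.

At your concentration, use full oxygen quadrupoles for glucose. Compare your files with the unscaled multipoles, and undo any reduction by dividing every affected component by its scaling factor. Add no scaling to the hydrogens.

For galactose the choice is untested, so run both 0.7 and 1.0 and judge them against independent data, including your diffusion measurement. Correct simulated diffusion for box size. Hydration-shell structure is too insensitive to decide. If the data cannot separate the settings, report both, since the choice could outweigh the difference between your sugars.

Each hydration free energy is the vacuum electrostatic term minus the aqueous electrostatic and van der Waals terms, all defined as switching off. Use three replicates, and weight glucose 36% α and 64% β.

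Revalidate before going above roughly 0.5 mol/kg, because full quadrupoles make concentrated glucose diffuse even more slowly than the already sluggish scaled model.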